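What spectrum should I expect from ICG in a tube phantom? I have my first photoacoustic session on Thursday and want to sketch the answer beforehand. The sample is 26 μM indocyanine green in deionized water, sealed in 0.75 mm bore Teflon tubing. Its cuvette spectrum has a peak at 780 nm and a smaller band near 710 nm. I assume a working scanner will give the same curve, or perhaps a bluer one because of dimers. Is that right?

Sketch it redder, with the maximum around 800 nm and the smaller band closer to it in height. Also expect the tube to look like a ring. Teflon is PTFE, which takes up ICG from water, and the bound dye appears to aggregate. Reasoning from dissolved dimers overlooks the wall, which matters greatly when surface per volume is 4/diameter. The aggregation is inferred and the 20 nm is only a rough guide, so bring controls.

Cut three more lengths of that tubing for water, copper sulfate and nickel sulfate. Adjust both salts to your dye's peak absorbance, save their cuvette spectra, and scan all four under even illumination.

Your first check is visual. If only ICG is hollow, it has coated the wall. If the salts are hollow too, question the detector bandwidth or reconstruction.

Then take background-corrected means that include the walls, and multiply each by copper's ratio of absorbance to photoacoustic signal, wavelength by wavelength. Judge the scanner by whether nickel lands on its cuvette curve. When it does, a remaining ICG mismatch points to the sample and its tube.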